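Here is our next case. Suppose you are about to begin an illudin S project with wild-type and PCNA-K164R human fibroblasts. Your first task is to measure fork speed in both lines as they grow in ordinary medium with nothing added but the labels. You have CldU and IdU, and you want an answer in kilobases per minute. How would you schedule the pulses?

Some of you will want a pause between them. You would need one to test tolerance of illudin S, because in a fibroblast line carrying this mutation, shortening is slight immediately and significant 3 h after the drug comes off. But look at today's medium. These cells receive no drug, so there is no drug response to wait for. Consecutive labels also help you recognize forks that kept moving. Give 30 min of CldU followed directly by 30 min of IdU, measure adjoining tracks, and divide their combined length in kilobases by 60 min.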